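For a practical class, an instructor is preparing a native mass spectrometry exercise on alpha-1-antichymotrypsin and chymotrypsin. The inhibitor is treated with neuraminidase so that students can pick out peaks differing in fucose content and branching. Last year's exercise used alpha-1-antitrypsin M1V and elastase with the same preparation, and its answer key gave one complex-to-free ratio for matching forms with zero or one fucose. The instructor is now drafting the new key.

**1. Why did a single ratio work last year?**

Neuraminidase erased a real difference. Core fucose favors elastase capture by sialylated M1V, apparently through the glycan's tips. Removing sialic acid ends the advantage, even though the fucose stays attached.

**2. Should the new key also use one ratio?**

No, because the consequences of digestion depend on the protein. Desialylated antichymotrypsin still forms more complex with one fucose or extra branches, and less as antennary fucose increases. Its glycoforms need separate references, and these cannot be assumed to hold for untreated protein.

**3. How should the values be obtained?**

Give untreated and completely desialylated aliquots the same substoichiometric chymotrypsin dose. Wherever peaks resolve, pair forms differing only by 146 Da. Calculate R = complex intensity/free inhibitor intensity and F = R(monofucosylated)/R(non-fucosylated), using at least three independent experiments. Merge a pair only if F and its uncertainty lie within assay tolerance around one. If the untreated spectrum cannot be resolved, state that the key describes desialylated inhibitor only.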